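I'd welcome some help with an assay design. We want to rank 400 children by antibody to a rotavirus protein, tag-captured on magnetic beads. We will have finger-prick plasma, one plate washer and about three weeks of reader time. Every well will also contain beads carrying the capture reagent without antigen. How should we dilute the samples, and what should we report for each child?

Most people would first worry about plasma sticking to the beads themselves, but your antigen-free beads will measure that in every well.

I would think harder about ranking samples whose maximum responses you don't yet know. The familiar half-maximal measure judges each sample against its own top, so it works when the tops coincide. When they don't, a feeble response and a huge one can earn the same score.

In this kind of assay, one plasma can level off orders of magnitude below another. The explanation is still open. If you fitted an EC50 for each child, those with low plateaus would rank too well, and you would have spent scarce reader time getting a poorer answer.

A reading near the top of a child's own curve can still measure antibody level, and can agree with an independent assay much better than EC50, so aim for one dilution. Start by titrating a weak-to-strong subset in eight fourfold steps from 1/25, and view the curves unscaled. Try 1/100 as your working dilution, since more concentrated plasma can add noise or suppress signal, and report log(antigen-bead signal / empty-bead signal). The evidence is from a single laboratory, so compare this value and the curve area with an independent quantitative assay on that subset. If strong samples bunch at one ceiling, dilute further. Once the single reading ranks as well as area, run the rest that way, titrating a positive pool on each plate.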